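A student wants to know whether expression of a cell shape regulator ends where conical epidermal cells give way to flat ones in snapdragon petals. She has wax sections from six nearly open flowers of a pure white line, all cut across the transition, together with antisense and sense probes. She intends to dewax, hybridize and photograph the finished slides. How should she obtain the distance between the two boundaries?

An in situ image arises when stain accumulates where a probe has bound, within a framework of fixed cell walls. A second feature can be compared directly with that stain provided it also survives processing.

Vacuolar colour can fail this condition. Magenta and yellow snapdragon patterns may last through embedding and then wash out during dewaxing and hybridization, so mapping them calls for photographs taken in wax. Here, however, the flowers are white and the boundary is defined by wall shape, which remains visible on the finished slide. Her single round of imaging is sufficient.

Number the epidermal cells consecutively, starting in the conical region. Let c be the last conical cell and e the last cell stained above the sense control. The offset is then d = e − c, with positive values meaning that expression extends into the flat region. Both positions come from one image, so no alignment error enters. She should apply fixed criteria for shape and staining, average d within each flower, and report the spread among flowers.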